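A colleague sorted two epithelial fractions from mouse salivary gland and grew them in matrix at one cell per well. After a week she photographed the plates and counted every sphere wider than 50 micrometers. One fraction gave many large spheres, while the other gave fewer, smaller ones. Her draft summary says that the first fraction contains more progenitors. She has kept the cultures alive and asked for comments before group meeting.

The counts support a claim about visible sphere formation, but they do not yet establish progenitor frequency. The smaller spheres in the second fraction are a warning, because more of its clones may fall below the cutoff or escape notice altogether. Equal numbers of progenitors with unequal growth could produce these same photographs.

She should dissociate each well and seed its contents into a separate secondary colony assay, taking particular care to include the wells she scored as negative. Those wells and the small spheres should be plated whole, while large spheres can be diluted. The colony conditions must support both fractions, or she will introduce a new bias.

Her summary should then give two results. Frequency is the number of colony-yielding wells over the number tested. Output is each positive well's colony count divided by the fraction plated, shown as a median and distribution.

The undercount is roughly twofold for mammary luminal cells, but that estimate rests on limited evidence and may not transfer to salivary gland. Tabulating her sphere calls against the colony results will reveal her own error.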